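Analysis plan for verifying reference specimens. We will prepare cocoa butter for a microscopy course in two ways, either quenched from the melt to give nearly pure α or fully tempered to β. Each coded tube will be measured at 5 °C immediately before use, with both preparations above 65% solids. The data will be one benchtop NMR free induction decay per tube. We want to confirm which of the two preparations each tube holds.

We will use the conventional three-term fit, comprising a Gaussian for α, one damped sinc fixed at A = 0.2 µs⁻¹ for β/β′, and a liquid term.

That model is misleading when the aim is to measure α in β/β′-rich butter, where it assigns about a fifth of the signal to α unseen by diffraction. At around one-third solids it can even pick the wrong dominant form. Such work calls for added echoes and a fit with restricted distributions. Our tubes, however, hold one of two extremes at more than 60% solids, and under those conditions the conventional fit identifies both correctly.

For each tube, we will fit the decay and compare the two solid amplitudes. A larger Gaussian will mean the quenched preparation, and a larger sinc will mean the tempered one. The smaller amplitude will not be reported as contamination, since the fractions are biased at both extremes, with pure α also appearing to contain some β/β′.

Each tube will be labelled by its larger solid component and released for the course.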